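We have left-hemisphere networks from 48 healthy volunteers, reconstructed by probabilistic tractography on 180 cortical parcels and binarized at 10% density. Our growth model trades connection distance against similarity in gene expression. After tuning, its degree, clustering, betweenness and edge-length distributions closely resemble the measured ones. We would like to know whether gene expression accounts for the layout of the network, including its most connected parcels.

Such networks contain many short edges, packed into triangles, and relatively few long edges, which often join hubs. Consider what this implies for the conventional score:

max(KS) = the maximum of |F_model(x) − F_data(x)| over all values x and all four properties, where F is a cumulative distribution.

Moving edges while preserving length barely changes the length distribution. Moving short ones shifts clustering sharply, probably because triangles break. Moving long ones does more to change which parcels are hubs, but F ignores parcel identity, and the score reacts less. A good fit therefore speaks mainly for short-range structure and can coexist with nearly every long edge being wrong. Five steps follow, of which the first matters most.

1. Measure placement directly. Split edges at about 30 and 90 mm. In each band, report shared edges divided by empirical edges, and false edges divided by generated edges. Also rank-correlate parcel degrees.

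2. Calibrate the score, since the rewiring evidence rests on a single network. Progressively replace real edges with absent ones of similar length, moving each once, in shortest-first, longest-first and random order. Average about 30 runs, following all four KS components and degree correlation.

3. Fit a distance-only model and one using similarity between spatially smoothed random maps. If these score equally well, the fit does not single out gene expression.

4. Compare pairs of your volunteers at the same parcellation and density. A convincing model should reach their range on both max(KS) and degree correlation.

5. Examine the rule itself. Within 10 mm distance windows, compare how often its most probable quarter of candidate edges exists with the window's connection density. Chance performance at long distances suggests changing the rule, because reselecting its outputs with another score is unlikely to restore the hubs.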